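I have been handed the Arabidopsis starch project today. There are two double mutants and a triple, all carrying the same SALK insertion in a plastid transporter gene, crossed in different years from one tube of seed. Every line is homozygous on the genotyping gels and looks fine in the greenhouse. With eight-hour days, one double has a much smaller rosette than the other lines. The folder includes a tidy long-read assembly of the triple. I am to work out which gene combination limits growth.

Lines like these arise by picking individual parents, and each pick could fix a different structure beside the insertion. Identical bands and healthy greenhouse plants could hide that, so the assembly speaks only for the triple. I cannot say how likely a difference is without looking.

I will get long reads from each line's experimental seed, assemble the loci separately, and plot depth over the genome-wide median for several hundred kilobases either side. A stretch near 2 instead of 1 would indicate a homozygous duplication, which I would test for cosegregation with small rosettes.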